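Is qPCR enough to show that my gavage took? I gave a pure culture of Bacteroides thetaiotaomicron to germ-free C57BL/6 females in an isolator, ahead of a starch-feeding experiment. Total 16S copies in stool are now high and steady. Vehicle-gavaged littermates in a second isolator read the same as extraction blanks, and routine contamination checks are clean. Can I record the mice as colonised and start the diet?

Your recipients were germ-free, so they had no native bacteria to grow back. Total 16S misleads in antibiotic-treated mice, where survivors can restore the load within days whether or not the inoculum establishes. Those animals need a check of composition.

Here you introduced one organism into an empty gut, and your contamination checks give no reason to suspect another. A high, sustained signal therefore means that your strain is growing, since inoculum merely passing through would fade. Record them as colonised, keep up the routine isolator checks and start the diet.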